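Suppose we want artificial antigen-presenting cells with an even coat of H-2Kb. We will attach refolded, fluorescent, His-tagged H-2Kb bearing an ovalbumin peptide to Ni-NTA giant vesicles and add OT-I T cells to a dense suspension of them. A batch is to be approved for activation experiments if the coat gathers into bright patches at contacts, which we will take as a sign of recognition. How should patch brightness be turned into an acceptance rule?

Touching vesicles with free-membrane intensities A and B give A + B by overlap, so contact intensity C shows accumulation when C / (A + B) exceeds 1. Class I complexes like these accumulate between vesicles without any receptor, in my opinion through weak attractions that membrane alignment reinforces. Patches therefore cannot certify recognition.

Image your vesicles alone at working loading. A ratio above both lipid dye and CD58 alone establishes self-binding. Then score only contacts with separately marked T cells, where B is zero. Approve the batch if enrichment clearly exceeds that with a weaker peptide on H-2Kb.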